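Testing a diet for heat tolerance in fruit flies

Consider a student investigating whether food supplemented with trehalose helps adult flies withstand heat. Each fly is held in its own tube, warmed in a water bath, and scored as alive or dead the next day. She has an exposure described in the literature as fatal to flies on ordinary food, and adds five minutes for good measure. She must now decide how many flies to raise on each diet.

It seems economical to give nearly every fly the supplement. However, a "fatal" exposure is sometimes inferred from a single death, and a somewhat longer one may spare half the untreated animals. A few supplemented survivors beside one dead control are then just what an inactive diet would produce.

The student should first find how many untreated flies were tested near her exposure. When all n died, the one-sided 95% upper bound on survival is 1 − 0.05^(1/n), which is still 63% for three flies. An unstated n leaves the baseline unverified.

She should then budget for controls that live. For 80% power at two-sided 5% significance, each diet requires about 16p(1 − p)/d² + 2/d flies, where p is the mean of the two survival rates and d is their difference. Separating 80% from 40% takes 29 per diet. Flies are assigned at random, heated together, and compared by Fisher's exact test.

How often published lethal exposures fail is poorly known. Only consistent deaths among many recent controls in her own bath would justify a smaller control group.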